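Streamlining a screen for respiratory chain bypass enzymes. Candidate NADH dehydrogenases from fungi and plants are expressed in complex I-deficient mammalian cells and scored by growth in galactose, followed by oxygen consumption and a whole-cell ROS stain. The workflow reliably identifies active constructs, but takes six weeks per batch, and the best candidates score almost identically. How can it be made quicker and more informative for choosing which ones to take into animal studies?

I'd replace the serial screen with one pooled competition under harsher conditions. Your best candidates probably tie because strong expression saturates galactose rescue.

1. Barcode and identically epitope-tag the constructs, then integrate them at a landing pad or transduce at an MOI below 0.3. Use weak and moderate promoters, with yeast NDI1 and an inactive mutant as benchmarks. Package viruses separately to avoid barcode swapping.
2. Split three replicate pools between glucose with pyruvate and uridine, galactose, and galactose at 3 to 5% oxygen. Maintain 1,000 cells per construct and sequence at days 0, 5 and 10. Include wild-type cells to expose toxicity alongside working complex I.
3. Retest the best five individually, ranking rescue per unit of mitochondrial protein. Measure pyruvate/malate respiration in permeabilized cells, confirming rotenone resistance and antimycin sensitivity.
4. Replace the artifact-prone ROS stain with Amplex UltraRed on isolated mitochondria from finalists. Check NADPH oxidation and calcium dependence too, since both occur among plant and fungal enzymes.
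5. Compare finalists with wild type during brief hypoxia, targeting roGFP to the compartment each enzyme faces. Rescue can change where ROS arises: in carotid body glomus cells, matrix-facing NDI1 turns the normal hypoxic fall in matrix ROS into a rise. Your cells and enzymes may differ.

Once constructs exist, expect a shortlist in about three weeks. With fewer than a dozen candidates, a doxycycline titration with 96-well growth imaging is simpler.

Take forward the two or three that rescue at the lowest expression without harming healthy cells. Confirm them in your target cell type using the intended vector, and check stability at 39°C, since enzymes from cooler organisms may be marginal in animals.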